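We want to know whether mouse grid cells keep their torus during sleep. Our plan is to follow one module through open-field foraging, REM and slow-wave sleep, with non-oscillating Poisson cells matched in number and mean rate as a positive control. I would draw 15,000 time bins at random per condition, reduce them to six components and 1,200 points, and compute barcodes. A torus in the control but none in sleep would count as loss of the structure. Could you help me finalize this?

Each population vector counts spikes shaped by the represented position, shared rhythms and chance, and your barcode describes only the vectors you retain. In foraging rats, retaining random ones instead of the most active badly weakens the torus. My own suspicion is that the active ones fall on oscillation peaks, where patterns are more orderly. Your Poisson control improves with random selection, so its success cannot certify a negative result.

Sleeping mice need their own check. For each state and control, run the top 15,000 vectors and several equally large random samples through identical processing. Require separate good matches to an ideal torus in H1 and H2. If verdicts or rankings change beyond the variation among samples, try making the paired analysis primary, with around 20 draws and simulation runs.

Add a control with a shared oscillatory multiplier at unchanged mean rate. It reproduces the waking rat preference for active vectors and fits those recordings better with them.

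If sleep shows a torus under just one selection, report both outcomes and do not call the structure lost.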